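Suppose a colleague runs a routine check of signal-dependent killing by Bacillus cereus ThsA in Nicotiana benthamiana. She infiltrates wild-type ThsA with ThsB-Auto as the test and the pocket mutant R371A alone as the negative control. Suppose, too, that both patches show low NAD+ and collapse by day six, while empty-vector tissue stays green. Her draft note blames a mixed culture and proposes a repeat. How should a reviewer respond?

Most people would restreak the cultures and repeat the same layout. Clean cultures will not rescue this control, because R371A itself depletes more NAD+ than unstimulated wild type in these leaves and kills them in about five days. It needs no ThsB to do so. The dead patch therefore gives her no reason to suspect contamination or to doubt that wild type responds to signal.

The layout lacks wild-type ThsA alone, which lowers NAD+ only mildly. Every pocket mutant must be judged against that treatment in the actual host before serving as a negative control, and one that depletes more must be dropped. Borrowing E403A, K388A or K388E would bring back the excess depletion.

Catalytic mutants answer her question, because disabling either partner prevents killing and shows that both activities are required. She should repeat with wild type plus ThsB-Auto, ThsA N112A plus ThsB-Auto, and wild type plus ThsB-Auto E85Q, each partner at OD600 0.40. Ask for at least three runs, with NAD+ measured at 40 hours and death scored on days 5 to 6.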